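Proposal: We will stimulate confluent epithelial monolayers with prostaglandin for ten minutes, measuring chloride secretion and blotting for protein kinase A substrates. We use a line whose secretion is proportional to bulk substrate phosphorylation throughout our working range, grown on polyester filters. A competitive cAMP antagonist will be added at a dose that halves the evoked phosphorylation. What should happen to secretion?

Review: You are predicting a function from an upstream signal, which goes wrong when a fraction of that signal is enough for full output. In worm gonads, lamin lacking some phosphorylation sites still washes out normally in detergent, possibly because the remaining sites suffice. Likewise, a cAMP antagonist can weaken bands in smooth muscle while sparing the maximal functional response.

Such masking requires the output to have levelled off. Yours stays proportional to phosphorylation, so there is no surplus to absorb the loss. Predict that evoked secretion will fall by about half, and run the experiment as written, comparing increases over basal with and without antagonist.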